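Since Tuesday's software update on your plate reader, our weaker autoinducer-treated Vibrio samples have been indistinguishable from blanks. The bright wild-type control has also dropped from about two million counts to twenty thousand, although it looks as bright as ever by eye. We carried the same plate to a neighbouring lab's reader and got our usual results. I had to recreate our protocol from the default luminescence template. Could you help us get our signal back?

The likeliest cause is a different setting in the default template, since the neighbouring reader shows that your samples are fine. A hundredfold drop points first to attenuation, followed by integration time or gain. If you have a results file from before Tuesday, check whether it lists the old settings and copy those.

Otherwise, prepare a plate with wild type, a weak sample and blanks, and change one setting at a time. The names and options vary by model.

1. Set attenuation to none. An OD2 filter cuts light exactly a hundredfold, which would match your numbers. Also check that the emission path is open, with no wavelength filter selected.
2. Set integration time to 1 second per well. If the output is raw counts, 10 milliseconds would give the same drop. Check the units too, since counts per second should change little with timing.
3. Raise the gain, if adjustable, until the wild type is comfortably below saturation. Keep it fixed, because automatic gain can change the scale between plates.
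4. Select the correct plate type and top reading, then optimise the read height. Bottom reading through an opaque plate loses most of the light.

Shake the plate briefly before each comparison, because Vibrio dims as oxygen runs out, and leave empty wells around the wild type so its light doesn't spill into weak samples. You have fixed the problem when those samples separate clearly from the blanks again, even if the absolute counts differ from before. Save that protocol under a new name and export a backup.

If the signal stays low, restart the reader and software and run any available self-test, since the update may have altered the filter positions or detector calibration. Then send us both software version numbers, the serial number and exports from before and after the update, so we can assess a rollback or service visit. Meanwhile, use the neighbouring reader and repeat the affected measurements, as rescaling cannot recover signals lost in the background.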